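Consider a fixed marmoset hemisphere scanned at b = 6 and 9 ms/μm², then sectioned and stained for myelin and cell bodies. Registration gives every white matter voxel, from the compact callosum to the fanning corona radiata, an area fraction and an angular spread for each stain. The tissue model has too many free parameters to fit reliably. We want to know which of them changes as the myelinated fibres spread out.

Let d be centred myelin dispersion and m centred myelin density. To first order, the per-shell means and anisotropies are

y = y₀ + pd + qm + noise.

Spreading fibres only redistributes signal over directions, so p lowers anisotropy and preserves the means. Replacing axons with extra-axonal space, represented by −q, lowers anisotropy too, but also shifts the means.

Regressing on d alone gives the expected slope

p + q·Cov(d,m)/Var(d).

Fanning regions usually contain less myelin, making the covariance negative. The slope therefore inherits a mean shift. However small, this is the distinguishing feature, so expect axon replacement to win when the anticorrelation is strong.

Recovering p requires holding m fixed. Fit Y = Xβ with an intercept and all centred stain metrics. Scale the dispersion coefficients by that metric's 0.1th to 99.9th percentile range, giving Δy, and bootstrap its covariance C. Simulate each candidate parameter's derivative mean μ and covariance Σ at the intercept, integrate N(Δy; aμ, a²Σ + C) over signed a, and normalise.

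Validation remains sparse, so check that the adjusted mean terms are near zero before accepting dispersion.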